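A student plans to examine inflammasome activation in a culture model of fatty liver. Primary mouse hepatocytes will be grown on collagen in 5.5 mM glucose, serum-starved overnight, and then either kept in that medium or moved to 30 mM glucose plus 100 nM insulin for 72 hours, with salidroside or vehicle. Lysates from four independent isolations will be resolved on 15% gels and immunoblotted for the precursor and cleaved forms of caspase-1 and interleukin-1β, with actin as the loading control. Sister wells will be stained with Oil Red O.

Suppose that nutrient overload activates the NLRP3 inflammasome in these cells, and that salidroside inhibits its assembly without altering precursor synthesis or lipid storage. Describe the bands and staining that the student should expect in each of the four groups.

Assembly of NLRP3 converts procaspase-1 (about 45 kDa) into p20 and p10 fragments, and the active enzyme cuts pro-interleukin-1β (about 31 kDa) to 17 kDa. Cleaved bands therefore report activation, while Oil Red O independently reports neutral lipid.

The extra glucose adds about 25 mOsm, or roughly 8%. Hepatocytes equilibrate glucose rapidly through GLUT2, so little sustained osmotic stress results, and the prediction is unaffected.

**Normal glucose with vehicle** should show precursors, faint or absent cleaved bands, and few red droplets.

**Normal glucose with salidroside** should look the same, since there is little assembly to inhibit.

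**High glucose and insulin with vehicle** should show the strongest cleaved caspase-1 and 17 kDa interleukin-1β bands, with abundant red droplets. Precursors will persist, and pro-interleukin-1β may increase if overload also primes the cells.

**High glucose and insulin with salidroside** should show cleaved bands reduced towards baseline, with precursors similar to or slightly stronger than in the overloaded vehicle group. Staining will remain just as heavy.

Actin, at 42 kDa, should be even throughout.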